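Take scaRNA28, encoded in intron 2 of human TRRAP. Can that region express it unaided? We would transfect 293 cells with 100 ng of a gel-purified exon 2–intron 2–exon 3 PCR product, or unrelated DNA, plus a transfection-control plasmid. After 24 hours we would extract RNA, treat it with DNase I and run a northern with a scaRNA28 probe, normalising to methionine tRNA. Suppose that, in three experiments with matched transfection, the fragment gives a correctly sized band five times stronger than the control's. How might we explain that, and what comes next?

The obvious reading is that the fragment contains sequences able to drive scaRNA28 production, adding to the endogenous RNA seen in the control. We might worry that transcription came from a borrowed promoter, but the purified fragment has no vector backbone. Joining to the control plasmid or integrating beside a cellular promoter should involve only a small share of molecules within 24 hours, making either a poor explanation for a reproducible fivefold rise. Nor is leftover input DNA a likely source of the band, since we treat with DNase and the fragment is much longer than mature scaRNA28. Matched transfection and tRNA normalisation account for delivery and loading.

We would next map the precursor's start by cap-dependent 5′ RACE, use deletions and point mutations to locate the promoter elements, and ask whether the chromosomal gene uses the same start. The straightforward reading holds: when introduced into these cells, the exon 2–intron 2–exon 3 region can express scaRNA28 without the TRRAP promoter, most simply through promoter activity of its own.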